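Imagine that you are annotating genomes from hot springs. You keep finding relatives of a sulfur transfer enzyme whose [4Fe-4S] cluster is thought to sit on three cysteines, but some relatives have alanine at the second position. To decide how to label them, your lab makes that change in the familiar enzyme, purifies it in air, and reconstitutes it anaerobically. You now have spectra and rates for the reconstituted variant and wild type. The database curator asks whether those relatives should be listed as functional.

Think about how those spectra came to be. The cell loaded the protein, air stripped away some of the cluster, and then you supplied excess iron and sulfide without oxygen. Under such generous conditions, even a damaged site may fill. A protein missing a real ligand can look almost normal and run at about two-thirds of the usual rate. Call that cysteine dispensable, and you could spread the error across a database.

So go back a step. Purify both proteins with the same air exposure, scan them immediately, and divide the variant's A410/A280 by the wild type's. A value around one-half that approaches one after reconstitution points to a site that holds its cluster poorly. Next, make the other singles, every pair and the triple. Confirm that they fold, and look for stepwise loss, using the triple as your candidate blank.

Evidence for this tolerance comes from very few proteins, so test yours. And tell the curator that function remains unconfirmed until the relatives are tested in cells, because activity after reconstitution cannot establish it.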